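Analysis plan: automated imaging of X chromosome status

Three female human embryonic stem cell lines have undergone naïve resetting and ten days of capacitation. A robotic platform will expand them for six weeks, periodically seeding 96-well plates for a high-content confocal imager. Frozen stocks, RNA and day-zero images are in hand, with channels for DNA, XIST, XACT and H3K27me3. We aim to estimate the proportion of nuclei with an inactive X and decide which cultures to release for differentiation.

Each image reflects both the inactivation established during capacitation and any erosion during expansion. Maintaining Wnt inhibition with XAF (XAV939, Activin A and FGF2) does not prevent erosion, and XIST can disappear within two months. The platform will therefore feed with E8, in which XIST lasts longer.

At day zero, week three and harvest, nuclei will be classified as follows:

- Nuclei with overlapping XIST and H3K27me3 domains will count as having an inactive X, whatever their XACT count.
- Nuclei lacking both domains and showing biallelic XACT will count as eroded.
- Other patterns will be reported separately.

A classifier based on XACT spots alone would reject good cells, because a recently inactivated X can still express XACT.

The endpoint is eroded nuclei divided by all scorable nuclei, supported by XIST qPCR every few passages. Cultures will be released as early as possible, since E8 only delays erosion. A sustained rise will trigger a restart from stock.

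Because support for the medium choice is limited, part of each starting batch will be followed in XAF for comparison.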